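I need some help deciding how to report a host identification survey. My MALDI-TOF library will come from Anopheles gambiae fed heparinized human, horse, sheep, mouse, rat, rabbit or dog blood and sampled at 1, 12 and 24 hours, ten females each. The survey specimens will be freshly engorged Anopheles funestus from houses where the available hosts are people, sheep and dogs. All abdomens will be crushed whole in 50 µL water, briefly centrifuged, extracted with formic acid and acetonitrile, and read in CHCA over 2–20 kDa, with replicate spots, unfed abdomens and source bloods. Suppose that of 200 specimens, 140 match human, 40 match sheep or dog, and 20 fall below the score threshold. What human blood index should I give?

In a freshly engorged abdomen, the 2–20 kDa spectrum is dominated by host blood proteins, especially the haemoglobin chains at around 15–16 kDa. You might wonder whether an An. gambiae library can identify meals in An. funestus, but the mosquito would have to supply much of the discriminating signal for that to matter. In fresh meals it contributes little, and your unfed abdomens and source bloods show which peaks are which. The library also covers all three available hosts and the relevant period of digestion.

The human blood index is conventionally the proportion of identified meals that are human, so give 140/180, or 78%, with a 95% binomial confidence interval of roughly 71–83%. Report the 20 specimens below threshold separately as unidentified, since a low score doesn't make a meal non-human. Even if none or all of them were human, the index would only range from 70% to 80%.

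You could write: "Hosts were identified for 180 of 200 engorged An. funestus collected in houses (90%), giving a human blood index of 0.78."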